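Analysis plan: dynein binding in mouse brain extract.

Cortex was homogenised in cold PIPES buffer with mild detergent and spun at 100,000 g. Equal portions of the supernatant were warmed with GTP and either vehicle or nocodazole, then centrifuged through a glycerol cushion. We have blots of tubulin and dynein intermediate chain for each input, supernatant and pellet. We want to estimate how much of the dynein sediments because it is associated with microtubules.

A hasty subtraction would misstate binding if these pellets contained nuclei. In cells extracted on the dish, nocodazole can raise residual dynein while tubulin falls, apparently because dynein moves to the detergent-resistant nuclear envelope. Our first spin removed nuclei before any drug was added, so the usual subtraction applies.

We will confirm that nocodazole depleted pelleted tubulin, then calculate the microtubule-dependent dynein fraction as (vehicle pellet − nocodazole pellet) / input, correcting each band for the proportion loaded. We will report the mean and spread across independent extracts.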